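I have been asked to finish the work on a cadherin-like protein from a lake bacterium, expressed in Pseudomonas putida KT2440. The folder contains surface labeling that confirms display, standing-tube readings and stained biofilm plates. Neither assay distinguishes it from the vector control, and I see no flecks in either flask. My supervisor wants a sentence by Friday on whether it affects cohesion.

I need to pack these cells into a pellet and time their escape. Standing tubes depend on chance encounters, and biofilm staining depends on attachment to plastic. A protein that holds only tightly packed neighbors could be invisible in both.

I'll dilute late exponential cultures to OD600 0.5 and centrifuge 5 mL in matching 15 mL tubes (3,200 × g, five minutes, 4 °C). I mustn't decant or vortex out of habit, because the intact pellet is what I'm testing. The tubes go straight onto a roller at 33 rpm, at room temperature. I'll read OD from the top at 0, 30, 45, 60, 90 and 120 minutes.

Each of three independent runs will give me a trapezoidal area under the curve per strain, for comparison by ANOVA. Only afterwards will I resuspend everything, checking total OD for unequal growth or lysis.

The method has little track record, so I'll first check that my control releases gradually. A smaller area would let me write "slows pellet dispersal", though it wouldn't prove direct binding.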